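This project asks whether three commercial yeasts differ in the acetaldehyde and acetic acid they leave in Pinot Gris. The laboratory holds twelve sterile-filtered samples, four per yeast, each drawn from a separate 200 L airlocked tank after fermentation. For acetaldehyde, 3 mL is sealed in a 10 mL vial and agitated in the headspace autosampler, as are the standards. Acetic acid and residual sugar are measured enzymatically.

**Design assessment.** Fill and agitation matter when yeast ferments inside needle-vented 10 mL vials. There, shaking weakens replicate agreement, probably through oxygen entry, and a stationary 5 mL fill repeats best. Agitating 5 mL tends to depress acetic acid, whereas agitating 3 mL lifts both compounds well beyond wine values, even with mean CO2 curves like those of larger shaken vessels. Reports are mixed, so anyone fermenting at that scale should compare still and shaken replicates first.

These wines fermented in tanks. The vials only hold cell-free samples for measurement, so the standard analysis applies.

**Planned analysis.**

1. We will confirm that residual sugar is below 1.5 g/L.
2. We will treat each tank as one replicate and average any repeat injections.
3. We will fit a one-way analysis of variance for each compound, inspect residuals and report Tukey 95% intervals for yeast differences.
4. We will present means alongside typical wine ranges of 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid.

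Clear differences will be attributed to the yeasts under these cellar conditions.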